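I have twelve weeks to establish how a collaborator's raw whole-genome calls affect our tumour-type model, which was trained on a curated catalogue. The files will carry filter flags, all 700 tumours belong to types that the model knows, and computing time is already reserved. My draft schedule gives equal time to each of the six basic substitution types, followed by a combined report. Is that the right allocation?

Unfamiliar cancers would be the natural thing to fret about, but there are none in this set.

By sharing time equally, I've quietly assumed that the harm is shared equally. Yet when a procedure repeats one particular mistake, that mistake can outweigh all the rest, probably because it biases every case alike instead of merely blurring it.

The collaborator's caller may have such a habit, confined to one context within one of my six types. I could spend ten weeks on minor errors and reach the important one last.

The schedule should begin with a search for a dominant artefact, since removing one alone can recover about four-fifths of the accuracy that unfiltered calls cost. Support for that figure is limited, so I'll plan a decision point. In week one, I'll get filtered and unfiltered baselines and rank all 96 trinucleotide classes by excess among failed calls. In week two, I'll inspect the leaders for single-base repeats and remove them one at a time, using the flags to protect real mutations. Week three is for confirmation in held-out tumours. The remaining weeks go to the leading artefact if there is one, and to cumulative removal if there isn't.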